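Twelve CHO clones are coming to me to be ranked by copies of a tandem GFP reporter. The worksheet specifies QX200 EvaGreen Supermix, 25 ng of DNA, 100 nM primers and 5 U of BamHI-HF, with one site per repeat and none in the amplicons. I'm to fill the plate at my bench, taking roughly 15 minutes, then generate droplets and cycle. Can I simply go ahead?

The worksheet gives amplification a controlled program, but leaves digestion to whatever happens while I pipette. When a reaction gets only the buffer, time and temperature that happen to be available, there is no assurance that it finishes. Nor would anything here tell me if it didn't.

What matters is the state of the DNA at the moment the droplets close. Ten reporters on one strand make one positive droplet, and cutting them apart afterwards can't redistribute them. My estimates would err low, and a clone with one large array might rank beneath a clone with a few scattered copies.

So it isn't ready. In this supermix, a quarter of an hour with BamHI-HF at room temperature leaves genomic DNA largely whole, whereas 37 °C gets it cut. That isn't something I could deduce, since ScaI-HF works at room temperature and the cause is unknown. It also comes from just one laboratory, so I want to see it with my reagents.

I'll set up a pair of 22 µL tubes containing 1× supermix and 5.5 U of BamHI-HF, raising the DNA to about 140 ng so that it's visible. After 15 minutes, one at room temperature and one at 37 °C, I'll run them on agarose alongside uncut and conventionally digested DNA. If the warm tube gives the proper smear, I'll write that incubation into the worksheet, check that blanks gain no positives, and confirm one clone's count with a predigested aliquot.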